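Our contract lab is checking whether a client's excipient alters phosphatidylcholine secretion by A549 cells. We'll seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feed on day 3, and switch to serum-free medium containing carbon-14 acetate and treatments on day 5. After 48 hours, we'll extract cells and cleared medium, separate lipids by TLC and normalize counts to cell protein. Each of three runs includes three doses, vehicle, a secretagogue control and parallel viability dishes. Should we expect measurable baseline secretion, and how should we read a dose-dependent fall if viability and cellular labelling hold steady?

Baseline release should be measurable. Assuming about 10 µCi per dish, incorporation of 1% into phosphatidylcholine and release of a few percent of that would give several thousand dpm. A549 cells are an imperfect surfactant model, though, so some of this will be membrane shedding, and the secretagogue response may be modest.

Could the condition of the cultures at harvest distort the comparison? You start at only about 3,000 cells per square centimetre, renew the medium on days 3 and 5, and finish on day 7, so the cells should spend little time crowded. Every arm shares that history, and serious deterioration should show in the viability dishes or cellular labelling. Nothing there calls for a different medium or schedule.

Steady viability and protein normalization would argue against cell loss as the cause of a fall, while steady cellular phosphatidylcholine counts would argue against reduced synthesis or dilution of the acetate label. You need not see a matching rise inside the cells, because the released fraction is probably too small to shift that pool.

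Go ahead as planned and expect a measurable baseline. If the vehicle and secretagogue controls behave and the dose-dependent fall repeats across the three runs, report reduced phosphatidylcholine secretion in this A549 model, without a detectable change in viability or cellular labelling.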